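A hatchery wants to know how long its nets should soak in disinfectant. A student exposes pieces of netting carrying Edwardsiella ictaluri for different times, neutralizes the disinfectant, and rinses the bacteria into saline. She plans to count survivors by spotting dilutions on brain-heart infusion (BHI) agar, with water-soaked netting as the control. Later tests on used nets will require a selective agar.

**Why might her plan flatter the disinfectant?**

Living E. ictaluri can fail to form separate colonies on ordinary BHI, growing only as patches where crowded. Sparse survivors could therefore be scored as dead. Peroxide in the agar is the suspected cause.

**What should she change?**

She should mix filter-sterilized bovine liver catalase, at 100 U/mL, into all her counting agar once it has cooled to 45–50 °C. Support comes from one strain, so she should first plate hers with and without it.

**How should she assess the selective agar?**

She should supplement it too and measure recovery against nonselective catalase agar, since plain BHI may also miss cells.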